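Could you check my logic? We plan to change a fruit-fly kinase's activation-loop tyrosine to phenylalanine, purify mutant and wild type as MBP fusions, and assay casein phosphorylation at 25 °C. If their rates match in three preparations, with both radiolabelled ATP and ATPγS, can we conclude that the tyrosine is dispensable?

All those measurements let one modified molecule speak for the natural one, and an added group can make or break contacts. A dye on a bacterial cell-wall lipid, for instance, can abolish visible clustering by an antimicrobial protein, probably by obstruction, while the same dye placed elsewhere permits it.

Your added group is MBP. It might support a shaky mutant and make an important residue look unimportant.

I can only suspect this in flies, but a plant kinase with that substitution can work fused to MBP and barely work fused to GST, with wild type active either way. Your repeats and two chemistries would miss that. Make mutant, wild type and kinase-dead protein with each tag, and assay them at equal molarity alongside portions with the tag removed. Call the substitution tolerated if activity survives throughout, and construct-dependent if the formats disagree.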